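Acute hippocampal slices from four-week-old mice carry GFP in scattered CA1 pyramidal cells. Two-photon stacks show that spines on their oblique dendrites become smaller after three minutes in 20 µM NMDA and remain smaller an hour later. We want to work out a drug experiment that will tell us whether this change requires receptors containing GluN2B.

Spine fluorescence falls because volume falls. That loss begins when agonist binds GluN2B, whose cytoplasmic tail signals without needing ion flow. The allosteric inhibitor Ro 25-6981 permits binding, so it can halve NMDA receptor current yet spare shrinkage, making GluN2B look unnecessary.

It follows that the test drug should compete for GluN2B's glutamate site. Apply 2 µM conantokin-G or vehicle from 40 minutes before baseline until imaging ends. Divide background-subtracted spine fluorescence at 50–60 minutes after NMDA by its baseline mean, and compare groups by animal. If GluN2B is required, most shrinkage should disappear.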